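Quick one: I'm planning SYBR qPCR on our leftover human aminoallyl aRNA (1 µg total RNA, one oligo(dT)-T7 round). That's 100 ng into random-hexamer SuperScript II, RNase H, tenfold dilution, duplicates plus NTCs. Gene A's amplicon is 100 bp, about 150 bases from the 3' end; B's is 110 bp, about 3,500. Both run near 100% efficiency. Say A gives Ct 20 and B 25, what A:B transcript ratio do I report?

Five cycles at near 100% efficiency gives me about 32-fold more A amplicon template than B in the cDNA. If that proved wrong as a transcript ratio despite tight duplicates and clean NTCs, I would look upstream of the PCR, where those controls see nothing.

The oligo(dT)-T7 step starts copying at the poly(A) tail, and one round typically yields aRNA centred on roughly 1,000 to 1,500 bases. Nearly every copy of A will include a site 150 bases in, whereas only a minority of B copies will reach 3,500. Random hexamers cannot recover sequence that was never copied. If about 3% of B copies reached that far, equally abundant transcripts would give the whole five-cycle gap, and I find that quite plausible. The 100 versus 110 bp difference in SYBR signal is only about 10%, so I can set it aside.

I wouldn't report an A:B transcript ratio from these Cts. The 32:1 figure describes the two sites in amplified material and probably overstates A substantially. I would move B's amplicon to within a few hundred bases of its poly(A) site, matching A, or preferably use unamplified RNA, with copy-number standards for both assays.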